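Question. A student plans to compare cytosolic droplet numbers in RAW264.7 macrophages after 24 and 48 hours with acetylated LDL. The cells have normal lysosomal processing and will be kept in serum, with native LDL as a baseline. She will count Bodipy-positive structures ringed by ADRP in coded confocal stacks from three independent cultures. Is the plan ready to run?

Model answer. One marker defines what is counted, which inflates the count wherever another population shares it. Antibody beads meant for astrocytes, for example, also collect myelin-lineage cells, probably through a shared antigen.

For a similar error here, lipid would have to accumulate in a second compartment that also appears ringed. That can happen with cholesteryl hemisuccinate-enriched LDL, where ADRP may surround apparently endolysosomal deposits. Reports vary and the cause is unknown, so such cells need checking for lysosomal membranes.

This student's cells, however, process their cargo normally. Cholesteryl esters from acetylated LDL are hydrolysed in lysosomes, and the cholesterol is re-esterified for cytosolic storage. ADRP is a useful droplet marker under these conditions. She should run the plan as written, using the same thresholds at both times and treating each culture as a replicate.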